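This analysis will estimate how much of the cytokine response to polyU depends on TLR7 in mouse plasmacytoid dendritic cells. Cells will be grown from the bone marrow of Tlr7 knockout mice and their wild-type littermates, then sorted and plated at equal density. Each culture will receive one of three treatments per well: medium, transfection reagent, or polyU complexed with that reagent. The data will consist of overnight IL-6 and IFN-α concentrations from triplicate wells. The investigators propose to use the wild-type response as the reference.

The wild-type response will serve as the reference, as proposed. A reference can mislead when TLR7 is blocked with IRS661 and compared with the conventional 15-nucleotide control, because that oligo can induce cytokines itself and make blockade appear stronger. Here the receptor is removed genetically, and no well receives an antagonist or control oligo. A scrambled control and its validation are therefore unnecessary, and the ordinary comparison of genotypes applies.

1. Concentrations will be interpolated from each plate's standard curve. Samples above the range will be diluted and assayed again. Values below the quantification limit will be flagged and handled by the same prespecified rule in both genotypes.
2. Cell purity and viability will be checked against criteria fixed before genotypes are revealed. Both genotypes will be represented in every culture batch and on every assay plate.
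3. Triplicates will be averaged to give one value per mouse, treatment and cytokine. The mouse will be the unit of analysis.
4. Reagent-only wells will be compared with medium wells to describe any effect of delivery. Each mouse's net response will be its polyU value minus its reagent-only value.
5. For each cytokine, the TLR7-dependent fraction will be calculated as 1 − (mean net knockout response / mean net wild-type response). Its 95% confidence interval will reflect variation between mice and account for culture batch.
6. The calculation will be repeated with flagged values set first to zero and then to the quantification limit, to show whether their handling matters.
7. Individual mouse values will be displayed alongside the estimates, with IL-6 and IFN-α reported separately.

A fraction near one will be interpreted as nearly complete dependence on TLR7. Any knockout response reliably above the reagent-only background will be reported as TLR7-independent under these conditions.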